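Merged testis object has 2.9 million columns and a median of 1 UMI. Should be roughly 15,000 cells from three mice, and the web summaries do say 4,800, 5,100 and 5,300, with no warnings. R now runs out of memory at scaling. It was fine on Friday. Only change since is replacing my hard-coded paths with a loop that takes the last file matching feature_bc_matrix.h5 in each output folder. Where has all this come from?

Your loop is almost certainly reading raw_feature_bc_matrix.h5. The pattern matches both the filtered and raw files, and raw sorts last. The extra columns are essentially empty droplets, hence the median of 1 UMI.

Build the path explicitly with file.path(folder, "filtered_feature_bc_matrix.h5"), restart R to free the memory, and rebuild the object. Reloading is better than applying a UMI cutoff to this one, because it restores Cell Ranger's cell calls.

Before QC, you should see 4,800, 5,100 and 5,300 columns, or 15,200 merged. Add stopifnot(ncol(counts) < 20000) after each read to catch a repeat, and regenerate anything saved since the loop went in.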